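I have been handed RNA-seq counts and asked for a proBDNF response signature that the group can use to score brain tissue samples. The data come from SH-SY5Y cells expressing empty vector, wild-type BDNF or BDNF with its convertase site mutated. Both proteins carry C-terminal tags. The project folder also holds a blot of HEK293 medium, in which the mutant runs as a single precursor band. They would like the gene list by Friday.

My list will describe proBDNF only if the mutant stayed intact in SH-SY5Y, and that blot speaks only for HEK293. Another line may cut elsewhere. GDF15 R193A, for instance, still yields mature-sized protein in Caco-2. I don't know whether BDNF escapes similarly, but if it does, mature BDNF responses will contaminate every tissue score.

First I'll scan the full precursor, mature domain included, for two arginines separated by two residues. I'll size candidate products at 0.11 kDa per residue plus tags and glycans, checking that they retain the tag.

Then I'll request a reducing tag blot of SH-SY5Y medium from all three conditions, cultured as for sequencing, with HEK293 alongside. Lysate could miss the cleavage. For each construct I'll divide mature signal by mature plus precursor signal, comparing mutant with wild type within each line.

If mature protein is negligible, I can build the signature. If it persists, we need another host or a revalidated construct. Until then, Friday's list gets labelled as a provisional response to the mutant construct.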